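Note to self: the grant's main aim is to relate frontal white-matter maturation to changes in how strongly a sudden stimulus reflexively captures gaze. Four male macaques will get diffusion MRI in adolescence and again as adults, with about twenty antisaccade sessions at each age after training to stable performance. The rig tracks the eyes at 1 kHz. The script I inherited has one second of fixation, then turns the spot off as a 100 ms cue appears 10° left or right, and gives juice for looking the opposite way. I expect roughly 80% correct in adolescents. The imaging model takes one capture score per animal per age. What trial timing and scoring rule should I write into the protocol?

My imaging model gets one number per animal per age, so that number has to mean capture at both ages. The inherited script yields an error rate, which records where the eyes went whenever the monkey chose to move.

A look toward the cue could reflect a strong reflex, but also a forgotten rule or an impatient start. Conversely, a monkey that waits can let a powerful reflex subside and still answer correctly. Improvement from 80% could therefore come entirely from patience or fewer lapses, both of which might track frontal maturation while capture stays unchanged.

Tracker resolution does not worry me, since 1 kHz easily resolves an effect lasting tens of milliseconds. Training to stability should limit learning drift, and balanced cue sides should largely cancel direction preferences. Four animals will limit the imaging inference, but no scoring rule repairs that.

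What matters is how long the cue has been visible when the saccade starts. I expect guesses at very short intervals, a pull toward the cue near 100 ms, and voluntary control afterward, though results on this timing differ between labs. Simply sorting the inherited trials by latency would leave that early stretch sparse and self-selected, because the cue and the go signal coincide. I need movements already being prepared when the cue arrives.

I will keep the one-second fixation and the 100 ms cue at 10°, but extinguish fixation a random 0 to 350 ms before the cue and require a saccade within about 450 ms of fixation offset, still rewarding looks away. Pooling sessions and retaining guesses, I will fit the fraction of cue-directed first saccades against time from cue onset to saccade onset, weighting both sides equally. The capture score will be the height of the early peak above chance. I will pilot cue luminance so that this peak stays below ceiling, then hold it fixed across ages. I am confident this isolates capture better than percent correct, though whether capture changes with age remains open.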